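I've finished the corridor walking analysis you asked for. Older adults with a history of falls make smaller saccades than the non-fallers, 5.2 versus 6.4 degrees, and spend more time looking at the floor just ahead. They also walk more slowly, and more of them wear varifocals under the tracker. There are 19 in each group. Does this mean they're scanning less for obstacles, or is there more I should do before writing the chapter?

Not yet. You can say that the fallers' recorded gaze differs, but varifocals, poorer tracking and slower walking could each contribute to that pattern, and looking at the nearby floor could mean more attention to obstacles.

I'd tackle the varifocals first. Wearers tend to use more head movement and dip their heads to see the floor, and the lenses can distort tracking. Plot each participant's results by group and eyewear, then repeat the comparison in those without varifocals. Look at whether the 1.2 degree gap holds, since significance may vanish simply through smaller numbers. Compare calibration error and data loss too, and watch a few videos per group, because tracking often worsens in downgaze and can split saccades.

Next, deal with speed. Slower walkers can look the same time ahead while looking at a nearer patch of floor, so express gaze distance in seconds or steps ahead. Then fit a model with group, varifocals and speed, using one value per person, which is about all that 38 people will support. Report the group estimate and confidence interval with and without speed, since slowing may itself be a consequence of falling.

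If data loss differs by group, even at low levels, also report the amplitude fit with percent invalid samples as a continuous covariate, provided the groups overlap in loss. Do this even if the fallers' own downgaze causes the loss, since split saccades are still measurement error.

Finally, saccade size alone misses scanning done with the head. Use the scene video or the tracker's motion sensor to estimate the spread of gaze in the corridor, and count looks to the far path and any hazards. If there were no obstacles, keep that interpretation for the discussion.

Start the methods and descriptive results now. If the differences survive, write that fall history is associated with gaze concentrated on the near path. If they shrink, or the groups overlap too little to tell, say that they can't be separated from eyewear, pace or tracking quality, and propose a follow-up with single vision lenses, matched speeds and real obstacles.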